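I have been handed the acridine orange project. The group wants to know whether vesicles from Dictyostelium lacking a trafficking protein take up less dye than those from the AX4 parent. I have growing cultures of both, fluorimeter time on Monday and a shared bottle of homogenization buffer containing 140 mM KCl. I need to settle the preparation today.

I should make a low-salt sucrose buffer and keep the vesicles in it from lysis to reading. Dye uptake needs an acidic interior, and the shared bottle is far above the roughly 25 mM monovalent ions at which these vesicles can start sticking together and alkalinizing. Potassium probably trades places with protons while the pump sits idle on ice. I cannot count on ATP to undo that, so both strains might look defective.

For one litre, I need 71.9 g sucrose (210 mM), 4.77 g HEPES free acid, 1.05 g K₂SO₄, 0.35 g NaCl and 0.20 g MgCl₂·6H₂O, with 0.154 g dithiothreitol added on the day. That already supplies 18 mM potassium and sodium, so I will use Tris to reach pH 7.3. Even brief sucrose dilution can cost acidity, so my working dye solution goes in this buffer too.

I will rest exponentially growing cells in five volumes on ice for five minutes, then make two passes through a 5 µm polycarbonate filter. The clearing spins, at 4 °C, are five minutes at 1,000×g, ten at 2,000×g and ten at 4,000×g. Another ten at 20,000×g gives my pellet. I will skip density gradients, resuspend in buffer containing 1 mM ATP and 10 mg/ml BSA, and measure straight away.

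Acridine orange needs a pilot, so I want an independent pH check. I will feed a parallel culture 2 mg/ml FITC-dextran for two hours and read its vesicles against standards, using the 494/450 nm excitation ratio at 518 nm emission. I expect the low sixes, rising to around buffer pH with 2 µM nigericin.

Experience with the salt limit varies among labs. My pilot will therefore include a KCl series, balanced for osmolarity, scored for pH and clumps.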